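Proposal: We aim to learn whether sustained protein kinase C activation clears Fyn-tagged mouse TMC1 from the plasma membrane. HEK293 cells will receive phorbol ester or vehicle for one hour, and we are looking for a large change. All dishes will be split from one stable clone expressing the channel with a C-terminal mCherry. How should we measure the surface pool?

Review: Most readers will worry about uneven transfection, but your single stable clone disposes of that.

My concern is that the customary assay, surface biotinylation, equates successful attachment of a probe with presence. Molecules whose attachment sites are obstructed then drop out of the count. After oxidant treatment, for instance, a protein's monomer band can vanish from a blot although most of it remains monomeric, probably because a modification conceals the antibody's site.

For you, the sites in question are the channel's outward-facing lysines. Even the vehicle sample would read low, leaving little signal to lose. You could miss real clearance, or decide that there was no surface pool to begin with.

Lysine-directed labelling largely overlooks surface mouse TMC1, unlike human TMC1 or mouse TMC2, probably because its lysines are membrane-adjacent or salt-bridged. Measure confocal colocalisation with EGFP-CAAX instead. First establish that your untreated construct separates clearly from an ER-retained version. Then image sharp cell edges, blind to treatment and with constant thresholding rules, and calculate the fraction of marker intensity overlapping mCherry. Repeat on independent cultures. Confirm any large fall by blotting isolated plasma membranes, normalised to Na/K-ATPase, with the retained version and an ER marker to reveal contamination.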